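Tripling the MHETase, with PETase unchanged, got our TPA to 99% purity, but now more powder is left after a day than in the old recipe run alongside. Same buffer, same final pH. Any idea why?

My best bet is that the extra MHETase is hindering PETase, perhaps by crowding it off the powder or covering its substrate cleft. That cost can start at once, even at low doses, while clearing inhibitory MHET pays off only once MHET would have built up. Purity can still rise because it reflects how completely the released MHET becomes TPA, however little PET has dissolved.

The next candidate is something arriving with the MHETase stock, such as glycerol, imidazole or a contaminating protease. Also, if you judge leftover powder by eye or by weighing small amounts, precipitated MHETase could be inflating it. Compare the molar sum of TPA, MHET and BHET between recipes first. If it's unchanged, wash the residue with SDS and then water before drying and reweighing.

If the loss is real, run the old recipe, the new one, and the old one plus protein-free filtrate matching the extra stock volume. Inhibition by the filtrate means you should desalt the stock. Otherwise, run the liquid and powder fractions on a gel. Less PETase on the powder supports interference, while clipped PETase calls for a cleaner MHETase preparation.

For the next batch, I'd digest with the old recipe, remove the solids, and add the extra MHETase to the liquid for an hour or two, until the MHET is gone. That should preserve both conversion and purity. If it must be a single addition, try 0, 1, 1.5 and 2 times the original MHETase. Conversion may fall with dose at 24 hours yet peak at an intermediate dose around 48. This doesn't hold for every setup, so sample at both times and take the lowest dose that meets your target at harvest.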